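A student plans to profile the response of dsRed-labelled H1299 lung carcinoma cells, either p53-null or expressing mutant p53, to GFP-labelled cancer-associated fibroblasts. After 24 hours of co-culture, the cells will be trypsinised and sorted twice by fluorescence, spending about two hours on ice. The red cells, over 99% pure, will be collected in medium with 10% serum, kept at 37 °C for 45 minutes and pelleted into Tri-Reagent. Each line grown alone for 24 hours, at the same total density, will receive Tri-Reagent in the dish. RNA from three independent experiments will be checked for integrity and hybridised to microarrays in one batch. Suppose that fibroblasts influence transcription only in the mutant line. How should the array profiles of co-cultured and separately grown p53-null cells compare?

The profiles should differ, probably at many genes, even though the fibroblasts have no effect on the p53-null cells.

Only the co-cultured cells are trypsinised, sorted twice, chilled for two hours and rewarmed in serum. The cells grown alone are lysed while still attached. Detachment, shear, temperature change and serum trigger stress and immediate-early responses, and 45 minutes at 37 °C is ample time for those transcripts to accumulate. Genes such as FOS, JUN, EGR1, ATF3 and DUSP1 are therefore likely to be higher in the sorted cells.

High purity limits fibroblast RNA carryover, but does nothing about this response. The RNA can be perfectly intact, and the handling effect will recur in all three experiments, making it look like a reliable response to fibroblasts. The mutant line will show a handling signature too, mixed with its real response.

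The student should put the separately grown cells through identical trypsinisation, sorting, chilling and recovery. The two p53-null profiles should then be essentially the same.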